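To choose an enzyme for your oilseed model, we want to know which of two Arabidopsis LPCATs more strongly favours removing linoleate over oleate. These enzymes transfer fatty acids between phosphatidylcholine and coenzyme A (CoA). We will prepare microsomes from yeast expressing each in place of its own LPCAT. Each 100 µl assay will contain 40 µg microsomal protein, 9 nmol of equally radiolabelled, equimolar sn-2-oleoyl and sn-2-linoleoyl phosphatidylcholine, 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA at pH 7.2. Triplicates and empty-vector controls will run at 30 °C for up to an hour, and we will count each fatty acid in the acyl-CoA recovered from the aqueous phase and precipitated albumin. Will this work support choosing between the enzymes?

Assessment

Removing a fatty acid from phosphatidylcholine is the unfavourable direction for an LPCAT, since it trades an oxygen ester for a thioester, so we might worry about getting enough signal. However, 200 nmol in 100 µl gives 2 mM CoA, a large excess, and roughly 15 nmol of albumin provides binding sites for acyl-CoA. The unlabelled oleoyl-CoA also reacylates the lysophosphatidylcholine formed, allowing label to keep moving out by exchange. We should get measurable transfer without needing much net breakdown.

Could that oleoyl-CoA bias the comparison? It puts unlabelled oleate into phosphatidylcholine, but this does not change the ratio of the two labelled substrates competing for the enzyme, and neither does the yeast's own lipid. We are counting radioactivity, so cold oleate in the product adds nothing. Labelled products could be transferred back, and at equilibrium their ratio would say little about removal rates. Early on, though, they are heavily diluted by the 10 nmol cold pool, and incubations of up to an hour let us compare the enzymes before that return becomes important.

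Other microsomal activities could move label too. A phospholipase would release free fatty acids, but converting those to acyl-CoA requires ATP, which we are not adding. Baker's yeast cannot desaturate oleate to linoleate, its own LPCAT is absent, and the empty vector measures whatever transfer remains. Selective loss of product onto albumin is covered because we recover acyl-CoA from the precipitate as well as the aqueous phase.

Finally, the two enzymes may be expressed at different levels, so equal microsomal protein need not mean equal enzyme. Each tube contains both substrates at equal concentration and labelling, however, so enzyme abundance cancels from the linoleate to oleate ratio. Triplicates will show whether the difference between those ratios exceeds assay scatter.

Yes, the work is very likely to support choosing on relative preference for linoleate removal, and we can run the assays as described.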